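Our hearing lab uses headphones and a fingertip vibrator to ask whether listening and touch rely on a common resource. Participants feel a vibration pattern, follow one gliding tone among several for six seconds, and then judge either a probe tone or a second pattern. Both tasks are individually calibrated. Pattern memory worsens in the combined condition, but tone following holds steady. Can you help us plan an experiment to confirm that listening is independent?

Such scores can arise when one task sits inside another's retention interval: listeners favour the ongoing tone, and the stored pattern absorbs the loss. Calibration and a single response do not remove that imbalance.

Deliver the vibration while cueing the target tone. After the glide, present both probes simultaneously, and only then announce which randomly selected judgement you want. Compare each task with identical trials in which the other is ignored.

The evidence for this comes from small visual experiments, so run both timings yourselves and see whether a listening cost emerges.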